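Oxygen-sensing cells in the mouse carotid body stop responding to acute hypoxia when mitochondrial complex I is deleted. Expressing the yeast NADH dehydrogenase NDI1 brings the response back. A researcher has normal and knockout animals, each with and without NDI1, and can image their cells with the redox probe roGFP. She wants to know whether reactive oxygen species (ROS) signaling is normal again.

**Why is the usual intermembrane space recording insufficient?** It can show a normal-looking rise even when the ROS originates elsewhere.

**What should she measure?** She should target roGFP to the matrix, which NDI1 faces, and subtract the baseline F400/F484 ratio from the hypoxic ratio, both background-corrected, in all four genotypes.

**What should she expect?** Values should be negative without NDI1 but positive with it, even alongside complex I, probably because stalled NDI1 leaks electrons. That reversal means altered signaling. Evidence is limited, so she should confirm the signs in pilot recordings.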